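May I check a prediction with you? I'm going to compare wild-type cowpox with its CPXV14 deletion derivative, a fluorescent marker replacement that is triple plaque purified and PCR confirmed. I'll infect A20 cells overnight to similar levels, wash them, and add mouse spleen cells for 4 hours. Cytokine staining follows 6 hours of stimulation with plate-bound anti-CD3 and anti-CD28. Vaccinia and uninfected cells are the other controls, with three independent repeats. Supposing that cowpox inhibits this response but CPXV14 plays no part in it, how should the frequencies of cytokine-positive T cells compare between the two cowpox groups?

The misleading outcome to consider is that the deletion virus restores T cell responses even though CPXV14 is irrelevant, while vaccinia and uninfected cells behave perfectly. Those controls cannot tell you whether your two cowpox stocks differ elsewhere. PCR confirms the intended replacement, but plaque purification could have fixed an unrelated mutation, or the marker cassette could affect a neighbouring gene.

For that to change your answer, the accidental change would have to disable the particular function that inhibits this response. Poxviruses copy their DNA fairly accurately, and a few rounds of plaque purification usually introduce few changes. Terminal regions can rearrange, but hitting the relevant function in a genome of roughly 200 genes, while leaving infection similar, is unlikely. Nothing you describe points to it. A revertant or sequencing would be worthwhile if you saw a difference, but this possibility is no reason to predict one.

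The other thing the controls could miss is a difference in the measurement itself, since only the deletion virus is fluorescent. Marker signal could spill into a cytokine channel, or infected A20 cells could contaminate the T cell gate. That would require a poorly chosen fluorophore combination or loose gating, and ordinary compensation with live, single T cell gates should keep it small. Matching infection levels and washing the A20 cells also removes the most obvious source of unequal exposure.

On your supposition, I would expect about the same frequency of cytokine-positive T cells with wild-type cowpox and the CPXV14 deletion virus. Both should be reduced relative to the uninfected control, and relative to vaccinia if it does not inhibit in your system. Deleting CPXV14 should give no rescue, because whatever causes the inhibition is still present in both viruses.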